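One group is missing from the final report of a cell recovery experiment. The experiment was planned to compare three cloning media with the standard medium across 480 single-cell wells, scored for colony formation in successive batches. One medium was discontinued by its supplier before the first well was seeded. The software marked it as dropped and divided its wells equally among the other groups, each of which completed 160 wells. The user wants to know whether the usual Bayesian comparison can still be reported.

**Diagnosis.** Find out when and why the group was removed. Removal deserves special calibration when an expected-loss rule uses accumulating outcomes to choose which groups continue. That can raise familywise error even though the total and final rule stay the same, probably by leaving a chance high or low estimate uncorrected. It is handled by enlarging the first stage and only afterwards setting the stopping threshold.

This medium disappeared before there were any outcomes. It has no estimate to preserve, and the other groups' sizes owe nothing to their performance. The experiment is an ordinary fixed design with three groups.

**Action.** Carry out the standard comparison.

1. Remove the discontinued medium from the candidate list, so that the software cannot select it on its prior alone. Keep the improvement margin chosen beforehand.

2. Assign each remaining medium a Beta(1 + wells with colonies, 1 + wells without) posterior.

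3. Sample the three posteriors together many times. For each sample, note which new media exceed the standard by the margin. Select the most common result among neither, the first alone, the second alone and both.

4. Obtain the familywise error for the actual layout. Simulate 5,000 single-stage experiments with 160 wells per group at the baseline rate assumed in planning, and count how often any medium is selected. Near 5%, the simulation's standard error is about 0.3 percentage points.

5. Obtain power by repeating the simulation with the improvement specified in planning. If either target is missed, say so and revise the size or margin for the next experiment. Do not alter the margin to suit the observed counts.

**Reporting.** Give the counts, the selected set, its posterior probability and both simulated rates. Note the supplier's withdrawal as a change made before seeding. No adjustment for adaptive dropping is required.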